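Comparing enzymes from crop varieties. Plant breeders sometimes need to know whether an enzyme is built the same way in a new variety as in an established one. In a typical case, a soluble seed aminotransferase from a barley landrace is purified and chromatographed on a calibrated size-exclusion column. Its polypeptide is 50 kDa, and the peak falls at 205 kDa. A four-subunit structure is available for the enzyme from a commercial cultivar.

Weigh the landrace enzyme by a technique that does not depend on shape, and do so at more than one concentration. The column cannot do this. It responds to hydrodynamic dimensions, dilutes what is loaded and blurs interconverting forms, so a 300 kDa six-subunit particle may pass for the cultivar's four-subunit one.

Use two techniques where possible. Mass photometry counts particles above 30–40 kDa at around 100 nM in ordinary buffers. Native mass spectrometry reaches from about 0.2 to 40 µM, provided the buffer is volatile, but its signals show only relative amounts. Multi-angle light scattering gives a shape-free value that is averaged over co-eluting forms. Record the distribution at intervals after each dilution. Forms that redistribute are in equilibrium, and a monomer–dimer pair is fitted with Kd = [monomer]²/[dimer]. Forms that keep their shares are probably held covalently or kinetically.

Next, determine the landrace sequence and set it beside the cultivar's. Varieties can differ by one cysteine, and a resulting disulfide can create dimers that pack into a different complex. Look for these on SDS gels prepared with and without reducing agent. Where they occur, repeat the mass measurement after DTT treatment, or on a recombinant version lacking the residue. Evidence for such switches is limited, and a disulfide in purified material need not exist in the seed.

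Modelling plays a supporting part. Submit a range of chain numbers to AlphaFold Multimer, check predictions scoring above 0.85 in ipTM for overlapping atoms or unfinished symmetry, and regard the survivors as proposals. With X-ray solution scattering, fit combinations of these and the crystal form to the complete curve. The forward intensity alone yields a mean mass that is only as good as the concentration estimate.

Compare techniques at like concentrations, and record variety, sequence, buffer, redox conditions and concentration beside each form detected. The enzyme may prove to be purely tetrameric, but the 205 kDa peak alone leaves that open.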